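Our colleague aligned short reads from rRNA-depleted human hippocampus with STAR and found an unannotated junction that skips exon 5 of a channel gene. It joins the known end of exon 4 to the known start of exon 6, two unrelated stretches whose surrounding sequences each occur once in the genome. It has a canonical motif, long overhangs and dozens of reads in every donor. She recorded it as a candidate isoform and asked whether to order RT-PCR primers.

Spliced aligners can invent an intron when similar sequences lie near each other, because a mismatched, unspliced read may score better split between the copies. That is common in intron-rich libraries, and such junctions can pass motif, overhang and recurrence checks, so they need screening for flank similarity and copy number. Here, however, the two ends are unrelated, single-copy sequences. There is no second copy for the read to jump to. Her usual checks are appropriate and her reading stands. She should order primers in exons 4 and 6.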